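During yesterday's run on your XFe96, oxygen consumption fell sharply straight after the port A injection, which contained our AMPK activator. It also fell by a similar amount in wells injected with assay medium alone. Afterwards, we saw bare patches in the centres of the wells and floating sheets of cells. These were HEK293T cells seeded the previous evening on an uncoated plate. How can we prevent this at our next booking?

Coat the plate with poly-D-lysine. HEK293T cells grip weakly, and the bare patches and matching drop with medium alone point to injection and mixing stripping them off. Add 25 µL per well at 50 µg/mL for an hour, rinse twice with sterile water and let it dry.

Overconfluence is the next suspect, since crowded cells peel off in sheets. Try 15,000 to 20,000 cells per well in 80 µL, aiming for 80 to 90% confluence the next morning. Rest the plate at room temperature for up to an hour after seeding so they settle evenly.

Washing can also loosen them. Use warm assay medium, pipette slowly against the wall and always leave about 20 µL behind. Check under the microscope before and after washing to see whether damage starts there.

Before your booking, compare 10,000, 20,000 and 30,000 cells in coated and uncoated wells of a spare plate, taking them through the washes and some deliberate pipetting. If they still lift, seed half as many two days ahead, or spin them onto Cell-Tak (22.4 µg/mL) at 200 g for one minute without the brake.

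On the day, inject 20 to 25 µL and keep the medium and vehicle controls, which should stay close to baseline. Yesterday's run can't tell you what the activator does, so repeat the same doses.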